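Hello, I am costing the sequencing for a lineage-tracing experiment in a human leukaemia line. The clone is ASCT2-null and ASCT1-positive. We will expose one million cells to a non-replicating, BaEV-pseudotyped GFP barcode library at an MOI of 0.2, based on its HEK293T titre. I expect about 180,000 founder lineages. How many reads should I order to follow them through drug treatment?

Measure how many cells of this clone take up the library before ordering reads. Your titre reflects ASCT2, and human ASCT1 alone may admit BaEV vectors around a thousandfold less efficiently. You could have a few hundred founders, which deeper sequencing cannot fix.

Pilot several doses, subtract the background in identically treated double-knockout cells, and multiply the positive fraction by your cell number. Rely on that count, since the penalty is only roughly known. If it falls short, repackage with VSV-G, titre on your clone, and budget reads from the resulting founder number.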